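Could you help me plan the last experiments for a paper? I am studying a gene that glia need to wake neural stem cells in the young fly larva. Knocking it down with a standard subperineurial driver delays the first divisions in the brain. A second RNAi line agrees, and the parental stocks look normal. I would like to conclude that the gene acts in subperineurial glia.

Your priority is to count the cells your driver labels. Both RNAi lines inherit its expression pattern, so their agreement cannot locate the requirement. For example, in the brain a day after hatching, moody-GAL4 reaches most subperineurial glia but also nearly half of neuropil glia. That estimate has limited support, so measure your own stock.

Cross the driver to UAS-histone-RFP, keep your assay's age, diet and temperature, and stain for Repo. Image entire hemispheres, treating the nerve cord separately. Without looking at RFP, classify each glial nucleus by shape and location. Subperineurial glia sit at the surface, cortex glia among the cell bodies, and neuropil glia along the neuropil's edge.

Then work out what fraction of each subtype is labeled, and what fraction of all labeled nuclei is subperineurial. If neuropil glia are substantially labeled, say that the phenotype could arise in either population or both. To go further, spare neuropil glia with a verified GAL80 line and repeat the knockdown. A persisting delay would support your proposed conclusion.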